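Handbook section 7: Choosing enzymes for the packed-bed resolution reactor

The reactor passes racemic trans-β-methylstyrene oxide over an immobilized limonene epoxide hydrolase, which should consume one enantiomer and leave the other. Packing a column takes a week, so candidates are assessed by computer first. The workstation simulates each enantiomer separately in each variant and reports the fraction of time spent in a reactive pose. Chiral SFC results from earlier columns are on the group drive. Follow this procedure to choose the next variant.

1. Reject nothing on the pose fractions. One reacting carbon bears a phenyl group, whose clashes and conjugation can decide selectivity at distances that classical dynamics never reaches. Longer runs will not help.
2. Cut a 300–350-atom cluster containing substrate, water, catalytic residues and pocket lining. Protonate it according to the mechanism, cap cut bonds with hydrogens, and fix boundary atoms to preserve the pocket.
3. Optimize reactant complexes and transition states with B3LYP-D3(BJ)/6-31G(d,p). Cover both carbons of both enantiomers, because all four routes compete. This step captures what the simulations miss.
4. Refine the energies with 6-311+G(2d,2p) single points, adding zero-point and SMD (dielectric 4) corrections from the optimization level, because the gaps are small.
5. Using each enantiomer's lowest transition state, calculate ΔΔE = E(enantiomer to keep) − E(enantiomer to consume). The selectivity factor is roughly exp(ΔΔE/RT). Report this, since ee changes with conversion.
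6. Reproduce known variants of both preferences before ranking, because evidence for this approach is thin. Treat gaps within your errors as ties.
7. Choose a large positive gap with an accessible barrier, since selective variants can be slow.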